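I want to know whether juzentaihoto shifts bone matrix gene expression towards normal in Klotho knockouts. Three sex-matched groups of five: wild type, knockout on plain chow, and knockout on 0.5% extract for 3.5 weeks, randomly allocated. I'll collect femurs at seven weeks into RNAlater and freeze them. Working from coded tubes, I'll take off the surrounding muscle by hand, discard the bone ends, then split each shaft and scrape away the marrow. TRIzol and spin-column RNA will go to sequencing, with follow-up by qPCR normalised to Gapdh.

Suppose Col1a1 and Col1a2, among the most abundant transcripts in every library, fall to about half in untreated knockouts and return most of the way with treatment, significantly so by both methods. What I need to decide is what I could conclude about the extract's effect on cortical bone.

I'll follow the collagen message from its source, which is mainly osteoblasts on the bone surfaces and young osteocytes. The first place another source could enter is leftover muscle, whose fibroblasts also make type I collagen. But muscle carries far less of this message per unit of RNA than growing bone, and these transcripts are among the most abundant in every library. Muscle's own collagen could hardly supply a twofold swing.

Could muscle or marrow dilute the signal instead? To halve it in the sequencing, they would have to contribute roughly half the RNA in untreated knockouts, starting from clean controls, and then largely disappear with treatment. Gapdh-rich muscle could distort qPCR more easily, but that wouldn't explain the sequencing. Such heavy, group-specific carryover seems unlikely after coded dissection, and it would be obvious in Acta1, Ckm and haemoglobin reads.

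Next I ask what gets left behind. Discarding the ends removes growth plate and most trabecular bone, as intended, while scraping removes some surface osteoblasts. Small, fragile knockout femurs might lose a different share from wild type, but the treatment comparison is between randomised knockouts handled alike, so I doubt that scraping would manufacture a rescue. Extraction and column losses should likewise fall similarly on both groups. What reaches the final number is collagen's share of the RNA in the cleaned shaft.

I would therefore conclude that juzentaihoto partly restores type I collagen gene expression in the femoral cortical bone of Klotho knockouts, after a glance at those muscle and marrow markers in the existing data. That could reflect more osteoblasts or more active ones, and the extract could act directly or through better systemic health. To claim more matrix or stronger bone, I'd need histomorphometry, micro-CT or mechanical testing.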